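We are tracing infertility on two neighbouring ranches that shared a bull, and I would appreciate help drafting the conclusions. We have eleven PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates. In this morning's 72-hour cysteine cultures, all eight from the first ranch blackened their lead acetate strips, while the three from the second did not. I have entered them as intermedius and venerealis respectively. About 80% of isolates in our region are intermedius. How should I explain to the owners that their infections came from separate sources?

Hold that conclusion, because the biovar difference may disappear. Intermedius fails to mark the strip by 72 hours about a fifth of the time, and your three negatives could all be one slow strain.

Assuming no false positives, the chance that a negative isolate is intermedius is pm/(pm + 1 − p), with p the local intermedius proportion and m the miss rate. Taking 0.8 and 0.2 gives about 44%. That miss rate rests on thin evidence, so check it against your own PCR results.

1. Notify both owners of the infection now.
2. Continue the three cultures to five days, sealed and microaerobic at 37 °C, with an uninoculated control. Most delayed producers appear by then. Reclassify any that blacken as intermedius.
3. Put those still negative through L-cysteine transporter PCR, or run it today if time matters. Assign intermedius for 714 bp, even with a white strip, and venerealis for 310 bp. Report both tests and the reading time.

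Then compare the ranches. A confirmed difference supports separate sources. Matching biovars leave the shared bull a possibility without proving that he carried it.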